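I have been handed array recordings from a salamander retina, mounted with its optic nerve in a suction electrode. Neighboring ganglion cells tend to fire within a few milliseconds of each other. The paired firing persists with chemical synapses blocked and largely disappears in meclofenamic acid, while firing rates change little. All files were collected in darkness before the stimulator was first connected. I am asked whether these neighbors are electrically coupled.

I would hesitate if this extra firing followed a nerve shock. Driving the whole nerve may change intrinsic excitability, and the resulting brief excitation can survive gap-junction blockade. But these files predate any stimulation, so that concern does not apply to them.

I will do the usual analysis. After checking spike sorting, I will compute cross-correlograms, subtract the coincidences expected by chance, and compare the narrow peaks across drug conditions. Peaks that persist without chemical transmission and collapse in meclofenamic acid support electrical coupling, and I will report them that way.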